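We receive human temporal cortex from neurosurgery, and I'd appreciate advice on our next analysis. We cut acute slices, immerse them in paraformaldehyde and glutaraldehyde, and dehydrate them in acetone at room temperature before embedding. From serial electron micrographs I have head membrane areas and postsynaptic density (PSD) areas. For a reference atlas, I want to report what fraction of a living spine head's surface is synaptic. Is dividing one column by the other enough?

That division could overstate the fraction by about half. Shrinkage cancels in a ratio only when both parts shrink equally, and your processing can contract heads while PSDs hold their size.

As a first estimate, use PSD area ÷ (1.49 × head membrane area). The corresponding head multipliers are 1.22 for diameter and 1.81 for volume. These are tentative values for young mouse slices, and reports from different labs conflict, so measure your own before publishing.

Split your next specimens between the usual protocol and prompt high-pressure freezing with freeze-substitution, keeping layer, resin and sectioning direction alike. In each arm, trace about 300 random mitochondria-free heads whose PSDs face vesicle-filled boutons. Find the multiplier k that minimizes χ² between fixed and frozen cross-sectional areas. Assuming equal shrinkage in every direction, k replaces 1.49. Compare curved PSD lengths separately to see whether the numerator can stay unchanged.

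Check the fit from the smallest heads to the largest and across donors. Publish raw fractions too, since frozen slices only approximate living brain.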